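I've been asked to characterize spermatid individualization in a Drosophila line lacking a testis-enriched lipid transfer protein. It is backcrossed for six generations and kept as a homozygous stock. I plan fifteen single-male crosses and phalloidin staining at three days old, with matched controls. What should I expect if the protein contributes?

Both readouts can be satisfied well short of full success, so any fault beyond their reach will be scored as health. I'm reminded of simulated urea crystals that have plausible dimensions after energy minimization but collapse at room temperature, probably from excessive charges.

Aligned cones would be my plausible dimensions, with membrane wrapping still untested. And since the stock breeds, I already expect offspring. I could get two clean results and wrongly dismiss the protein.

Half or so of the cysts can fail completely despite fertility, coordinated cones and large bulges. I can't predict this line's fraction, so I'll book electron microscopy for several males per genotype. In mature cysts only, I'll score enclosure of all 64 spermatids, then cytoplasm removal separately, comparing each with controls against a preset margin.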